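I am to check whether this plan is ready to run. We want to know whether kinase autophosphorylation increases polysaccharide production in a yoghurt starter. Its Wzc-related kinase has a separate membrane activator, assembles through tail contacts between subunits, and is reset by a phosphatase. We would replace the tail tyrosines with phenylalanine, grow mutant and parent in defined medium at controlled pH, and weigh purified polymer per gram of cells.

The usual worry is milk carbohydrate contaminating the polymer, but defined medium takes care of that.

What holds me up is that the residues we would alter sit where the protein is joined together. When two jobs depend on one part, an edit meant for either can spoil both, and the phenotype won't say which mattered. I remember that replacing one cysteine in bacterially made AMPK, an energy-sensing enzyme, also removes a self-added phosphate that stabilises its drug pocket, possibly by preventing an oxidation. A working enzyme can then seem indifferent to drugs.

Our unintended casualty would be assembly. Tail tyrosines probably grip the adjoining subunit through their hydroxyls, a grip that both phosphorylation and phenylalanine can release. Our supposedly unphosphorylated strain could therefore act phosphorylated, and I would report the effect backwards. In this starter that is only a suspicion, but the plan cannot exclude it.

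I'll ask for three strains with normal tails: a Walker A lysine-to-alanine kinase, a phosphatase deletion, and the combination, which should resemble the first. Less polymer from the dead kinase and more from the deletion would indicate stimulation, and the opposite pattern inhibition. I'll blot for kinase abundance, and confirm inactivation by comparing phosphotyrosine in the two strains lacking phosphatase. The phenylalanine strain counts as unphosphorylated only if it matches the dead kinase.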